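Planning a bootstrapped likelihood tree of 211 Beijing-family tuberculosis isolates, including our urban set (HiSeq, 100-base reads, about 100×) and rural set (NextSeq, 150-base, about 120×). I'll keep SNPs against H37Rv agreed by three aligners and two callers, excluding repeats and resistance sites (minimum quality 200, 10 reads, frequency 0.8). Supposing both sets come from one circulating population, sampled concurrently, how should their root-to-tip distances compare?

Root-to-tip distance reflects the substitutions called in each isolate since the common ancestor. Sequencing differences could shift it if one set systematically lost true SNPs or gained false ones. However, both 100× and 120× lie far above the ten-read cutoff, so nearly all fixed variants will pass in either set. Longer reads mainly help in repeats, which are excluded, while caller agreement and the 0.8 frequency threshold remove nearly all platform errors. Any residual difference should be small beside the variation among isolates. With one population sampled concurrently, urban and rural isolates should therefore have similar, broadly overlapping root-to-tip distances, with neither set consistently on longer branches.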